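Nuclease mapping aims to locate nucleosomes by sequencing the DNA they protect. Analysts normally retain fragments of one standard size range. Fragile nucleosomes yield shorter pieces, so occupied promoters appear vacant until the short fragments from a light digest are analysed separately.

Absorbance screening aims to select DNA fit for PCR. However, kit extracts of phenolic-rich roots can amplify despite poor ratios, because ultraviolet absorption and polymerase inhibition are different properties. Each screen encodes the usual positive and so undercounts the unusual ones.

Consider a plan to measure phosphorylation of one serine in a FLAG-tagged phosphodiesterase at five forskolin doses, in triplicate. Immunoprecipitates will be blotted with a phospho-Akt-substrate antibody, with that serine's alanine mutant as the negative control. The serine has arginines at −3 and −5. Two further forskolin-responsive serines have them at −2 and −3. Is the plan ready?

The plan uses a motif as its size window or purity limit, assuming that whatever falls outside contributes nothing. Two serines fall outside. Any signal from them would be assigned to the chosen site, and the negative control would seem to have failed. Unlike short fragments, these contributions cannot be sorted afterwards, because they share one band.

The plan needs revision. Akt-substrate antibodies can recognise PKA-type sites despite the missing −5 arginine, so expect the single mutant to retain a band. Test the singles and the triple beside wild type, with and without forskolin, dividing phospho-signal by FLAG signal. Use a combined mutant whose induction reaches background as the control for the motif antibody. For a dose response of the chosen serine alone, use a site-specific antibody validated against its single mutant.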